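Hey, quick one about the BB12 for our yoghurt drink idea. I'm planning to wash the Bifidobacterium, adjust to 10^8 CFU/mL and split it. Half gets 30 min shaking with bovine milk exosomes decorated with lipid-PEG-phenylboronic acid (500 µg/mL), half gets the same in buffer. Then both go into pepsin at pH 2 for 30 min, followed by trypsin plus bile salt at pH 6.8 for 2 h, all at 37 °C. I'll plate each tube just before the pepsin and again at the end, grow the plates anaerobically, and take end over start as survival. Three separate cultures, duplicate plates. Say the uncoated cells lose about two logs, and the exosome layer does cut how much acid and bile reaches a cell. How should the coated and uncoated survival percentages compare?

Let's imagine we got a misleading survival ratio and work backwards. Could the coating have killed cells or stopped them forming colonies? We take our starting count after coating, so any loss there is already in the denominator. Toxicity would have to appear only during digestion and be strong enough to cancel the protection, which is unlikely with milk vesicles and a PEG lipid.

What our plates can't see is how many cells founded each colony. Boronic acid could bridge cells into clumps that count once at the start, then separate in acid or bile, inflating survival. To fake a tenfold benefit that way, we'd need roughly ten cells per clump. But 500 µg/mL supplies, very roughly, a thousand or more vesicles per cell, which favours covering cells over bridging them. Substantial clumping would also pull the coated starting count well below the buffer half's, and we already have both numbers.

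So we should expect a higher survival percentage for the coated cells. A two-log loss leaves about 1% of the uncoated cells, and reduced acid and bile exposure should put the coated ones above that. The size of the gain depends on how good the barrier is, and your end-over-start comparison is suitable for measuring it.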